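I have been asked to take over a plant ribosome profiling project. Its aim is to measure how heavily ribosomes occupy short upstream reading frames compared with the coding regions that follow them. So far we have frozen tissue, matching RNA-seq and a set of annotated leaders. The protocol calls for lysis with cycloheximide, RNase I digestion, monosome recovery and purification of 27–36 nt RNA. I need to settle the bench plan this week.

The gel slice is the decision I cannot undo later. As written, it throws away footprints of about 21–25 nt, attributed to ribosomes with vacant A-sites, which cycloheximide does not eliminate. If they cluster near starts and stops, short uORFs will look emptier than they are, though perhaps only slightly.

I will therefore cut at 20–38 nt. I will also titrate the nuclease to retain a disome peak and collect 50–75 nt from it for separate analysis, since paired ribosomes accumulate at many conserved uORF stops.

After sequencing, I will plot both read ends around stop codons for each length. The two classes should share 5′ ends and differ by about 8–12 nt at their 3′ ends. Provided the short reads are periodic, I will compute per-codon uORF-to-main-ORF ratios from short, long and pooled reads. The gap between the last two is our bias.

Support for the clustering is chiefly from one group, and other groups' results vary. I will normalize each class separately and see whether our plants show it.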